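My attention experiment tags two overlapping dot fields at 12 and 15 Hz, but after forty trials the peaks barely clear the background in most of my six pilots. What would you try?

I'd check the analysis and frame timing first, because forty trials should usually show both tags. Average trials aligned to flicker phase before taking the spectrum, drop the first half second, and use a whole number of seconds, ideally four or more, so both tags land on exact bins. If starting phase varies, realign each tag separately or averaging will cancel it.

Then try these in order:

- Record each field with a photodiode. Both tags fit 60 or 120 Hz displays, but 15 Hz doesn't divide into 144, and dropped frames smear the peaks.

- Strengthen the stimulus with larger, brighter dots flickering fully on and off against a dark background. If they reverse contrast, look at 24 and 30 Hz instead.

- Try Oz minus the mean of its neighbours, or a spatial filter fitted across attention conditions, to reduce shared noise. Subtracting neighbours suits a tight peak at Oz, and dot fields may give a broader one, so check the scalp map and compare signal-to-noise before and after.

- Move away from alpha, especially if 12 Hz is the worse tag. At 120 Hz, seven and six frames per cycle give 17.14 and 20 Hz, and both fit a 3.5 second window.

The quickest test is a minute of each field alone, then both together, in one volunteer. Weak peaks alone point to the stimulus, timing or analysis. Peaks that collapse together suggest competition, so reduce dot density. Get clear tags before adding participants, as the attention effect will be only a fraction of their size.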